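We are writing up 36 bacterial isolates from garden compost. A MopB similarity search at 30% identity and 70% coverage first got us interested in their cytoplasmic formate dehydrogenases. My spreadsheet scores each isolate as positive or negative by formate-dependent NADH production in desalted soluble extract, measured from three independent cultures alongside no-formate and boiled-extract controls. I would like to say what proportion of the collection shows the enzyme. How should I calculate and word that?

Most people would start by dividing the positive isolates by 36, and that is right here.

The calculation becomes misleading when the positives come from best sequence matches. Complex I NuoG resembles formate dehydrogenase closely enough to take its label, so every such hit needs checking for the metal-binding cysteine or selenocysteine. Your positives come from an activity assay. NuoG lacks the cofactor needed to oxidize formate and cannot supply that signal, so your count needs no ligand screen.

Subtract each no-formate rate, confirm that the boiled extracts are inactive, and apply the same detection threshold throughout. Combine the three cultures into one call per isolate, noting any disagreement. Then divide the number of positives by 36 and give both the count and the percentage.

Describe these isolates as having detectable soluble NAD-dependent formate dehydrogenase activity under your growth and assay conditions. A negative isolate may still carry an enzyme that was not expressed or that uses another electron acceptor.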